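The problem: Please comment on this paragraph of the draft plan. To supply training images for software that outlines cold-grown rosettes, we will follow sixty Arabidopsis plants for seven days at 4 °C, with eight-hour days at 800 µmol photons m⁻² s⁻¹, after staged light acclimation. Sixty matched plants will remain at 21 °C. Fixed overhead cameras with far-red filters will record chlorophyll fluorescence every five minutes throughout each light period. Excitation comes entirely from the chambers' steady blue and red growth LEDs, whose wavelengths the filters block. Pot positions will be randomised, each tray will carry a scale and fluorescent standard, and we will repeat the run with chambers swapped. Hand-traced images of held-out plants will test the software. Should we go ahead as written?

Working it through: My first thought is that chlorophyll fluorescence imaging usually relies on dark adaptation and controlled pulses, and this plan has neither. But those are needed to measure photosynthetic efficiency. Here I only need leaves to be brighter than their surroundings, and steady excitation with the growth light filtered out should provide that.

Could the cold take that contrast away? At 4 °C under strong light, I expect considerable quenching and perhaps some photoinhibition, even after acclimation. Quenching lowers fluorescence yield without abolishing it, though, and 800 µmol supplies plenty of excitation. Dimmer leaves should still stand out against soil, and the fluorescent standard will separate changes in the plants from changes in lamps or cameras.

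I also know that Arabidopsis tends to turn purple in bright cold conditions, which could defeat outlining by green colour. Would it defeat this method too? Anthocyanins absorb mainly green and some blue light, but little red or far-red. The red LEDs will still reach the chlorophyll, and its emission will still escape. Any patchiness that remains is something the software ought to meet in training.

Algae on the soil could fluoresce, but they generally look quite different from a rosette, and the hand tracing would expose confusion between them. Cold plants will grow little in seven days, so successive frames will be very similar. That would flatter a test on randomly withheld frames, but the plan withholds whole plants. Slow growth also leaves sixty different cold-treated rosettes to learn from, with the warm group adding a wider range of sizes. There will be no night images, but nothing in the aim requires them.

Finally, I wonder whether the software could learn a particular chamber or tray position in place of plant shape. Randomised pots and the repeat with chambers swapped already deal with that.

None of these objections holds up against the stated purpose, and I am quite confident that the images will give usable outlines. I would go ahead as written.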